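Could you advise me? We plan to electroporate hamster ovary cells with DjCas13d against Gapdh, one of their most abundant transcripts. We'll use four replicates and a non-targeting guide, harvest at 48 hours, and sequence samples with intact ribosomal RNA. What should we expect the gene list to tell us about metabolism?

Your quality check sees damage only if it reaches one particular place. Such tests miss whatever happens elsewhere. Mice can carry gut bacteria for weeks with negative faecal cultures, for unknown reasons.

Likewise, DjCas13d aimed at an abundant transcript can cut bystander RNAs and shift hundreds of genes while ribosomal RNA looks intact. Your list may therefore exaggerate the metabolic response. In hamster cells this is only a suspicion, and results differ between labs.

Given Gapdh's abundance, start with hfCas13d, which usually gives similar knockdown with far fewer changes. Before sequencing, test each enzyme with an untargeted fluorescent reporter at 24 to 48 hours. Consistently lower signal with the targeting guide than with the control suggests bystander cutting. Confirm key hits without Cas13 either way.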